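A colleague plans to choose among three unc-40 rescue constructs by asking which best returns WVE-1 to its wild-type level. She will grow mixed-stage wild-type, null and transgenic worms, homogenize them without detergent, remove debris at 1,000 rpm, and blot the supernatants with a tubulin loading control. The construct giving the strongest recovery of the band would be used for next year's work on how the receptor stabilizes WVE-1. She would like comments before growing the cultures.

The ranking depends on there being a WVE-1 deficit to rescue, and this protocol can create one. Her debris spin fractionates the protein, with unc-40 nulls losing a much larger share to the pellet than wild type. Their supernatant can look about half as strong, even though uncleared adults contain slightly more WVE-1. A construct could therefore win simply by changing how much sediments. Normalizing to tubulin would not reveal the discarded WVE-1.

She should reserve unspun homogenate from all five strains and use it for every statement about protein level. After spinning the rest, she should resuspend each pellet to its supernatant's volume and blot equal volumes of input, pellet and supernatant for WVE-1 and a soluble control. The two fractions should sum to the equivalent input. Pellet divided by that sum gives each strain's pelleted share.

If a construct brings that share back to normal, she can describe it as rescuing WVE-1 sedimentation. She should expect no deficit in the null's total, drop band recovery as evidence of stabilization, and choose her construct by rescue of the mutant's guidance defects.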